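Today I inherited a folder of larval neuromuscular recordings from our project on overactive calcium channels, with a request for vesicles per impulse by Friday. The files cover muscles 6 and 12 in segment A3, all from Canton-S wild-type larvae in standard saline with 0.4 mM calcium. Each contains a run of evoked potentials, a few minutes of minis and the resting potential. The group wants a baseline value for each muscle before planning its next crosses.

A hasty division would undercount vesicles if each mini held several, as seems to happen at hyperexcitable terminals even after blockers remove giant events. With such mutants, I would lower calcium until most stimuli failed and use the first evoked peak. These files, however, are all from wild-type larvae in ordinary saline, so the mean mini is a reasonable unit. I will call it q and compute m = V/[q(1 − V/D)] for each cell, with V the average evoked potential and D the reversal potential minus rest. Then I will summarize each muscle separately.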